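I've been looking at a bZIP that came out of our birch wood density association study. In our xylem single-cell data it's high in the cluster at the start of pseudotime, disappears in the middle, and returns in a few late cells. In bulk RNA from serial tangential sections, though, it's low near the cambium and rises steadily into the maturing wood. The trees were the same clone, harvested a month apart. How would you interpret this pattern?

My best guess is that this is a ray parenchyma gene, and that ray cells have been placed at the start of your pseudotime. Rays stay alive as fibers and vessels die, so they contribute a growing share of the RNA deeper into the wood, which would give your steady bulk rise. They can also be mistaken for the origin in peeled stems, where most initials leave with the bark and rays may rank highest for WOX4, PXY and PIN1. The few late cells could be more rays, or maturing fibers that rarely survive protoplasting.

The gene could really have two phases, with a small cambial population diluted in the sections, but I'd trust physical position over inferred order. The month between harvests is a third possibility, since many bZIPs respond to water status, sugars and season, as well as to digestion itself.

That marker overlap may not hold in birch, so first check whether the positive cells at both ends share photosynthesis and storage genes, or whether the early ones carry ANT and cell cycle genes. Then correlate your clusters with whole transcriptomes of microdissected rays, vessels and fibers, using poplar orthologs if needed. If the starting cells are rays, treat them as a separate endpoint and reroot. If expression follows a stress score, compare digested and intact tissue by qPCR.

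Follow with an in situ, ideally on stems from both dates, with radial stripes indicating rays. Include tangential sections, since signal near the cambium can also come from rays. Ray expression wouldn't weaken your association, but I'd then compare ray fraction as well as fiber wall thickness between genotypes.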